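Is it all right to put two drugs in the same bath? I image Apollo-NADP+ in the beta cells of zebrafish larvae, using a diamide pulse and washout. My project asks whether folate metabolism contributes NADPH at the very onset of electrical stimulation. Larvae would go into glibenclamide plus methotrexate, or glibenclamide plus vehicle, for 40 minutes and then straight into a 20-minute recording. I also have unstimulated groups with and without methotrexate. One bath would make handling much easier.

Yes, add them together. Combined dosing becomes a problem when methotrexate stays on for many hours, as in an eight-hour stress experiment. Prolonged exposure may inhibit NAD kinase and prevent the NADP+ pool from expanding, which would hide the need for folate cycling. In that setting you would reserve the inhibitor for the final hour.

Your exposure is at most an hour, including the recording, so it is already a brief inhibition. You are also asking about the onset of stimulation, so you have no long adaptation to preserve.

Go ahead with your four groups, matching solvent and staggering larvae so that each gets 40 minutes. Check that diamide produces comparable drops, and compare absolute baselines. Fit the washout with a free endpoint, then report both the half-time of each fish's own recovery and its final anisotropy minus baseline.

If methotrexate changes neither, report that you detected no folate contribution during early stimulation. That conclusion applies to your time window and leaves open what happens after hours of stress.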